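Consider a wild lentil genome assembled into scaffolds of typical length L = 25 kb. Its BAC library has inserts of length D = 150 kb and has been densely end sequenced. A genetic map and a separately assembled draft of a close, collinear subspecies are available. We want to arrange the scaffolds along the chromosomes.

Most people would link by BACs immediately. But ends lie D apart, so scaffold i joins roughly i + D/L, here i + 6. Chains such as 1, 7, 13 and 2, 8, 14 can remain separate, counting one region repeatedly. Extra clones mostly repeat that jump.

We therefore first need links from i to i + 1. Independent drafts mostly break at different points, so the subspecies spans many of our junctions. Align it, make doubly supported joins between consecutively anchored scaffolds, and copy order and orientation without bases. Once L approaches D, apply the BACs.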